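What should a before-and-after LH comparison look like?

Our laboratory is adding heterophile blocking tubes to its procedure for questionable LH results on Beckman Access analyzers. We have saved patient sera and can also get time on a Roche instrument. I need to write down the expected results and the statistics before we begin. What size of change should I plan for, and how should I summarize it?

Plan for a cluster near no change and a long, irregular tail upward. Although blocking is meant to remove false signal, on Access LH it can add some. A substantial minority of sera may rise between twofold and fortyfold while remaining steady on Roche. Large falls are uncommon. The suspected cause is mouse antibody in the blocker meeting anti-mouse antibody on the particles.

Test every serum both ways on both systems, along with several clean controls. Display the after/before ratios on a logarithmic axis, and state their median, range, and proportions at or above 2 and at or below 0.5. Those proportions matter most, because a median or signed-rank test can look reassuring despite huge individual errors.

Review changes beyond 2.8 times your replicate CV against Roche, allowing for the untreated platform bias. An increase unique to Beckman must never become a corrected result. A decrease into agreement suggests true interference, and untreated disagreement always needs follow-up.

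These expectations rest on limited evidence, so verify them with your own tube product.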